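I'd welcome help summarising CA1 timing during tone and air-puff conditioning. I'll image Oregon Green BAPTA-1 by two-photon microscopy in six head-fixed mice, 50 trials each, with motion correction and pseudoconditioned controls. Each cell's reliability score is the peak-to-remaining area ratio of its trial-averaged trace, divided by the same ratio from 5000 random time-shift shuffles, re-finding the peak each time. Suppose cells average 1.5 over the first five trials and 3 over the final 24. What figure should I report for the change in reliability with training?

Let's follow a calcium transient into the score. If it recurs at the same time, averaging preserves its peak whether we use five trials or 24. In the shuffles, those transients scatter. With five trials, one event or a chance overlap still makes a sizeable peak, but with 24 the average is much flatter.

So our denominator shrinks as we add trials, while a consistent response keeps its numerator. Shuffling holds an untimed cell near 1 at either block size, but a timed cell scores higher with more trials even if its reliability never changes.

How much higher? Chance fluctuations fall roughly with the square root of trial number, and the square root of 24/5 is about 2.2. The actual inflation depends on event sparsity and baseline area, but it could explain much or all of our twofold rise. Pseudoconditioned controls cannot remove it, because cells with little timing gain little from extra averaging.

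We shouldn't report a doubling, and we can't recover a corrected figure from these two means. We should rescore the same cells using the first five and last five trials, or consecutive five-trial blocks, each with its own shuffles. Then we report that matched change per mouse against the same change in controls.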